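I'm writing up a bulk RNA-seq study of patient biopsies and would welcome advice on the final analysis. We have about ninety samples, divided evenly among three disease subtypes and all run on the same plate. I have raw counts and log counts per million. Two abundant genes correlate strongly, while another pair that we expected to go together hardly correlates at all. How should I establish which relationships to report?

Put both pairs through the same check, because normalization could explain either result. Counts per million treats all genes as proportional to library size, and many are not, including abundant ones. Dividing by the total leaves some sloping upward and makes others slope downward. Shared slopes inflate a correlation, and contrary slopes depress it. A single plate may mean smaller errors, but it offers no guarantee, and nor does a clean PCA.

The test matters most. Calculate L, the log library size, from your filtered raw counts, then make a histogram of all normalized genes' Spearman correlations with L. With ninety samples, only about 5% should fall outside ±0.21, which is ±2/√n. Read both sides. Plot your four genes against L too, and for each pair see how far the correlation moves when you hold L fixed:

partial r = (rAB − rAL·rBL)/√[(1 − rAL²)(1 − rBL²)].

Should the dependence prove negligible, your present normalization can stand. Otherwise I would use RUV-III, which gives each gene its own adjustment.

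First, return to log raw counts, arranged as a sample-by-gene matrix Y. Your subtypes all meet the minimum of 12 samples. Within each, make one pseudo-sample by averaging the three biggest libraries and another from the three smallest.

Second, subtract the mean of each pair from its two pseudo-samples. Run a singular value decomposition on the six rows, keeping k right singular vectors as α.

Third, select controls that carry the technical trend with little disease biology. Housekeeping genes are sensible candidates. Their centred columns of Y are Yc, and their columns of α are αc.

Fourth, solve W = Yc·αcᵀ(αc·αcᵀ)⁻¹ and recalculate your correlations from Y − Wα.

Begin at k = 1 and stop once the histogram looks right, checking that subtypes and known gene partnerships survive. Real biology that coincides with library size can be lost. Before reporting either pair, measure it with an independent assay and examine the biopsies' cell composition.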